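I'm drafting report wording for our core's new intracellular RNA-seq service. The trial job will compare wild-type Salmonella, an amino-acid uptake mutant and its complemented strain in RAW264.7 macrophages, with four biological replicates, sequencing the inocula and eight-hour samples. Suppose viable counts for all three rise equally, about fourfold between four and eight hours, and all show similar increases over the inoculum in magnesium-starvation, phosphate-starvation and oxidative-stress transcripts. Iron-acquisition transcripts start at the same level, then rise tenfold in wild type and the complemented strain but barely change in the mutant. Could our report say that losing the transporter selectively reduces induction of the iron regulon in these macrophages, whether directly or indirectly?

For that sentence to hold, I need the difference to come from the transporter, to reflect induction, and to be more than a general failure to respond. Complementation restores the tenfold rise, which makes a secondary mutation or polar effect very unlikely. The iron transcripts also start at the same level, so the mutant hasn't simply arrived with them already induced.

Selectivity looks like the most vulnerable step. An uptake mutant could starve inside the macrophage, become dormant and stop responding to its surroundings, or it could occupy a compartment that presents few of the usual signals. Either would flatten iron induction without any particular connection to iron. But I would then expect poorer or otherwise altered growth and blunted responses to other vacuolar stresses. Instead, its viable counts rise fourfold like the others, and its magnesium, phosphate and oxidative-stress transcripts rise normally. Those intact responses also argue against low bacterial read depth or a normalization artefact, which would hardly single out iron genes in one strain across four replicates.

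Could the mutant just be experiencing less iron limitation? It might need less iron, or leave the host more of an amino acid that changes macrophage iron handling. Fur would then keep these genes repressed while working perfectly well. That would undermine a claim that the transporter participates in iron sensing, but it is still an indirect consequence of losing the transporter, which the wording allows. Likewise, induction might be delayed beyond eight hours, but it would still be reduced at the time sampled. RAW264.7 cells lack functional Nramp1, which could matter when extrapolating to other hosts, but the sentence is confined to these macrophages.

I see little risk of overstatement. Given those results, the report can say that losing the transporter selectively reduces induction of the iron regulon in these macrophages at eight hours, whether directly or indirectly.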